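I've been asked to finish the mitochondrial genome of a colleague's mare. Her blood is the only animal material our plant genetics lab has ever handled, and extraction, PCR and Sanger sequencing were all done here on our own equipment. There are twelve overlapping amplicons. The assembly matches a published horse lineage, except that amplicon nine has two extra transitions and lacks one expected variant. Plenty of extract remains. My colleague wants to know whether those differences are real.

Three surprises in one amplicon make me ask where each piece came from. With several horses on the bench, products can be exchanged, and nine could even be the only piece from the right animal. A successful repeat would then reassure me about a mostly wrong genome. I would have to amplify both nine and a lineage-informative part of the majority from the original DNA.

But that requires a second horse, and there has never been one here. Nothing went to an outside facility either. All twelve products have the same source, so repeating nine is enough. This is my order of work.

1. I'll reopen the traces at the three positions and look for weak signal, overlapping peaks or calls near the ends of reads. I'll also make sure primer sequence was trimmed, since it can hide an expected variant.

2. I'll check that my numbering and the published lineage use the same reference.

3. I'll amplify nine again from the extract, alongside a water blank. Using the old product would carry over any error made during that PCR.

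4. I'll read the whole new product in both directions and compare its ends with the raw reads from eight and ten.

5. If all three differences return as clean peaks, I'll accept them. If they disappear, I'll replace the old amplicon sequence with the new one. If peaks are mixed, or translation reveals an unexpected stop, I'll try different primers in case this pair picks up a nuclear copy.

6. I'll go through the expected markers once more in the finished assembly.

Assuming the repeat agrees, I'll tell my colleague that the mare differs from the published lineage at three confirmed positions. There is no reason to amplify the other eleven again.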